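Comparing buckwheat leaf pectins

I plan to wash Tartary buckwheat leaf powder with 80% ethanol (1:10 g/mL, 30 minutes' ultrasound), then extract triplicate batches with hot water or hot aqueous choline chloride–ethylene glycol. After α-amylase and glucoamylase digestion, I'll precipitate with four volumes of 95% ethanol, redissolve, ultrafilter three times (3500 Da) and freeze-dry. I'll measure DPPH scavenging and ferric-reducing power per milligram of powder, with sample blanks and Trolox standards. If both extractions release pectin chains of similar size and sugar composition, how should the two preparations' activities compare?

Your purification follows the usual route for pectin from materials such as citrus peel. It assumes that antioxidant contaminants are small, free molecules that stay dissolved in ethanol and pass through a membrane. Tartary buckwheat leaves fit that poorly. They contain rutin at roughly several percent of dry weight, along with other phenolics, and one wash at 10 mL/g will leave some behind.

Your precipitation and three ultrafiltrations should remove much of the free rutin. However, during hot extraction phenolics can oxidise, polymerise and associate with pectin or protein, and some are already attached to the wall. Those forms precipitate with the polysaccharide and stay above a 3500 Da membrane, and the amylases won't remove them. Choline chloride–ethylene glycol is a good solvent for phenolics, so there is little reason to expect the same carryover as with water.

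It wouldn't take much to matter. Pectin's sugar chains are very weak in both DPPH and ferric-reducing assays, whereas phenolics are orders of magnitude more active per milligram. As a rough illustration, powders containing 1% and 3% phenolics could differ nearly threefold in activity while looking almost identical in size and sugar composition. Sample blanks correct for colour and Trolox sets the scale, but neither identifies what is doing the reducing.

I would therefore expect the activities to differ despite the similar chains, tracking retained phenolics. The choline chloride–ethylene glycol preparation is the likelier to be stronger, although the direction and size need measuring. Measure phenolics in both final powders, ideally by HPLC before and after hydrolysis, since the Folin assay is itself a reduction test. Then repeat the assays after PVPP or resin treatment, checking sugar recovery and remembering that covalently bound phenolics may remain. Until then, report the activities as those of pectin–phenolic preparations.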